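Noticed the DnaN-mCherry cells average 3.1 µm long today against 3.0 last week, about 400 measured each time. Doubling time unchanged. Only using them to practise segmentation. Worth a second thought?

No, you can carry on. A 0.1 µm shift is about 3%, roughly a pixel on a typical setup, and well within normal day-to-day variation, especially with the doubling time unchanged. With 400 cells it might scrape statistical significance, but cells from one culture share the same harvest density, pad and focus, so this is really one sample against another.

For segmentation practice, your time is better spent on two things:

- Overlay the masks on 20 or 30 cells and look for merged neighbours and inconsistently split dividing cells.
- Keep those cells, corrected by hand, as a reference for testing new settings.

I'd only revisit the lengths if they kept climbing or a tail of filaments appeared.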